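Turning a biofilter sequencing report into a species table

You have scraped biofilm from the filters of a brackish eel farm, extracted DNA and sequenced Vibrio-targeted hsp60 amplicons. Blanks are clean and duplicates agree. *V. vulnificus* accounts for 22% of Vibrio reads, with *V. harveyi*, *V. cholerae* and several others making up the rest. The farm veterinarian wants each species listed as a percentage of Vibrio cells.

Most reports copy read percentages into the table, which assumes that every species yields equal reads per cell. With this marker, *V. vulnificus* and *V. cholerae* are probably overrepresented, so your 22% could mean about a tenth of cells. Both carry hsp60 on each of their two chromosomes. That may contribute, but primer affinity may too, so halving is no calibration.

To fix the table:

1. Remove non-Vibrio reads and sum both gene copies within each species.
2. Take even and uneven mixtures of counted cells of your main species through extraction, PCR and sequencing.
3. From the even mixture, calculate each efficiency as e = read share / cell share.
4. Divide each biofilm read share by its e, then rescale the results to total 100%.
5. Check that this recovers the uneven mixtures, and use the remaining error as your uncertainty.

Until then, label both species as probable overestimates. The evidence is narrow, and other primers, strains or cycling conditions could alter or reverse the bias. Matching duplicates cannot detect it, because both share it.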